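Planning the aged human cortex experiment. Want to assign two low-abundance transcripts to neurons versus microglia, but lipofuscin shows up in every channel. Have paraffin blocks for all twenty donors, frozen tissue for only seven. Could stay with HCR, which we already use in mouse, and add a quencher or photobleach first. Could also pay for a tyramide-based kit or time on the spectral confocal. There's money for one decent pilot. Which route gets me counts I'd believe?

I'd spend the pilot on tyramide-based RNAscope in paraffin, with a lipofuscin quencher. That keeps all twenty donors and gives my rare transcripts the best chance of outshining the background. HCR is cheaper but dimmer, and spectral unmixing can't rescue weak signal.

I'll use four donors spanning postmortem interval and fixation time, two with matching frozen tissue. Adjacent sections will compare TrueBlack after staining, LED photobleaching beforehand and no treatment, with PPIB and dapB controls, since quenching can also dim real spots. The targets go in orange and far red. I'll pair them with SNAP25 for neurons or CSF1R for microglia on separate sections, and image autofluorescence before staining so I can mask granules that coincide with spots.

I'll believe the counts if targets clearly exceed dapB within each cell type, survive modest threshold changes, and show the same cell preference in frozen tissue. Background needs measuring separately because neurons and microglia carry different pigment loads. I'll also set a PPIB cutoff for donors in advance, count close to nuclei, and exclude ambiguous microglia hugging neurons.

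If spots are bright but pigment still interferes, spectral time becomes worth buying. If only frozen tissue works, I'll use those seven donors, and try our HCR with photobleaching there before paying for more kits.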